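Uracil is thymine minus one methyl group, and I've been reading about swapping them to test whether a protein recognises that methyl in DNA. Binding can barely change even when the group matters, probably because the complex settles into another arrangement that repays the lost energy. What carries over is that a steady readout can conceal a change in what supports it.

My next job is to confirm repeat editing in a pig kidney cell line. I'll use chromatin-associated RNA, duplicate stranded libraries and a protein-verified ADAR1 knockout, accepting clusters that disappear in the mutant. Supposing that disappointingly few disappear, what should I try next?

I too would be removing one support and measuring a total that another might hold up. ADAR1 is my methyl group, and ADAR2 my alternative arrangement. I could underrate ADAR1's reach and reject genuine clusters, especially with so much unspliced RNA. Unlike a shifting complex, though, my alternative has its own gene, which I can delete.

I shouldn't equate ADAR1 loss with zero editing. Human ADAR2 can maintain nearly half of clustered repeat editing, mostly within introns. Other labs' findings are uneven, and I can only suspect it in pig. I'll make the ADAR1/ADAR2 double knockout and recount the original regions. Real clusters should lose at least 85% of their wild-type editing, and unchanged ones I'll call false. The single knockout will then tell me only how much depends on ADAR1.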